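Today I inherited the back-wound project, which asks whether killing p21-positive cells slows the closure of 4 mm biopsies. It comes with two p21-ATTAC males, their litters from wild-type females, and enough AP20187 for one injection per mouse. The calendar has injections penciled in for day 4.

Those litters contain no homozygotes, and one transgene copy may kill too weakly at 2 mg/kg, leaving me an uninterpretable null. I will intercross carriers, confirm zygosity, and use the homozygous quarter for drug and vehicle groups.

Day 4 is probably too late, since stored mRNA yields p21 from about 90 minutes and these cells matter early. I will dose just before wounding and compare closure over days 1–3. Results differ between labs, so I will verify depletion by staining p21 protein at 24 hours, scoring dermis and epidermis separately.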